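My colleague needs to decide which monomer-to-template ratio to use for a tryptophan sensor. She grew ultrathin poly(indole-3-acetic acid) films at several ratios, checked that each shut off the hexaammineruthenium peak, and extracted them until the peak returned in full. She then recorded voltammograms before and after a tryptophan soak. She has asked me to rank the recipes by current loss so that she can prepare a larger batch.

These readings cannot safely rank the recipes. Full recovery suggests that the extracted films no longer hinder hexaammineruthenium, so even good binding could go unseen. Blocking before extraction offers no reassurance. She should repeat with fresh films and ferricyanide, which thin anionic coatings are likelier to keep restricting. Its extracted peak, I₀, should stay clearly below the bare peak; otherwise, she should try gentler extraction. After measuring the rebound peak, I, she can rank by (I₀ − I)/I₀ and its margin over non-imprinted films. Running both probes will check this thinly evidenced preference for tryptophan.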